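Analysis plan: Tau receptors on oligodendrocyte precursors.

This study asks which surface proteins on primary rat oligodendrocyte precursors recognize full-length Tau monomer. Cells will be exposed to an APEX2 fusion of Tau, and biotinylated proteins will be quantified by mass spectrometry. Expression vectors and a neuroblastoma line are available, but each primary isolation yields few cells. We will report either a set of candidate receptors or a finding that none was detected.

A hasty report of "no receptor" could describe a disabled probe. N-terminal APEX2 can prevent Tau from binding cells despite intact heparin-binding repeats, seemingly by occluding a membrane-binding region. We therefore designate the C-terminal fusion as the default and make proteomics conditional on a binding test. Support for this choice is limited, and occlusion is unconfirmed.

Both purified orientations and free APEX2 will be applied to neuroblastoma cells at 25, 75, 200, and 600 nM for 30 minutes at 4 °C in serum-free medium. Following cold washes, retained protein will be immunoblotted with inputs. Net binding is defined as fusion signal minus free APEX2 signal at the same dose.

A fusion qualifies if net binding increases with concentration. One flat orientation will be treated as suspected tag interference. Two will trigger testing of untagged Tau.

Only a qualifying fusion will be used on precursors with biotin-phenol and peroxide. Proteins enriched over free enzyme will undergo co-immunoprecipitation with unfused Tau, ectodomain binding, and knockdown with uptake measurement. Heparin sensitivity will be assessed in the precursors themselves.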